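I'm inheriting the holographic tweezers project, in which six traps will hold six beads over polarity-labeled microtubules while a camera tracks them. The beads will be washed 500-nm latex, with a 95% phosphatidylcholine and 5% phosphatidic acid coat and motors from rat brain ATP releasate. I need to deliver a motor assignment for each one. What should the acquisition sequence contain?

Six parallel recordings still give me only one placement per bead. These beads usually pull one way throughout a placement, yet about half pull the other way after release and return, so matching stalls can't establish a single motor type.

After the first recording, I'll lift each bead clear of its microtubule and the coverslip, blank its trap briefly, recapture it, and return it to the same microtubule a few seconds later. Releasing them singly will keep their identities straight. I'll record again, mark reversers as carrying both motors, and queue the unresolved remainder for more placements.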